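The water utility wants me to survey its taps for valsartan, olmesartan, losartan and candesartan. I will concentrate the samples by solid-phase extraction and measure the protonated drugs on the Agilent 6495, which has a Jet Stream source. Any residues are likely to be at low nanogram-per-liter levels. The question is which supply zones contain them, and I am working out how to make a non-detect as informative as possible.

Before asking for bigger sample bottles, I should get the eluent right. Ordinary 0.1% formic acid could cost me about nine tenths of the available signal. That is how far most sartans fall below their [M+H]+ response in 1 mM ammonium fluoride on at least one 6495 with our source. Zones with real residues might then look empty.

With fluoride, 2 µL of solvent standard is quantifiable at a few tenths of a ng/mL. My reporting limits must come from spiked tap water taken through the extraction, because concentrating the drugs also concentrates the background.

I will set aside one extract, add the drugs at 5–10 ng/mL, and make three 2 µL injections in each eluent. I will leave the column, gradient and source alone, flush when swapping, and allow wider windows for drifting peaks. Then I can read off areas and signal-to-noise for the weaker transitions. Unless the hardest drugs to detect have signal-to-noise at least as good in formic acid, I am running the survey with ammonium fluoride.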